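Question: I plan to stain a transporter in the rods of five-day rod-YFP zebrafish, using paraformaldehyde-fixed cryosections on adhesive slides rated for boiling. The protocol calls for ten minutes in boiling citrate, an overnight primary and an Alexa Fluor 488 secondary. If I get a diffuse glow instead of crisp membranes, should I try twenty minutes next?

Best answer: Most people would worry about losing sections, but your slides are made for this. My concern is that you need a harsh step to have erased something, and detectable features often come through. Biotin-tagged tissue is often discarded as spoiled after colour staining, yet can still give much the same protein profile, probably because the anchored tag remains usable. Your survivor may be YFP, whose glow you would mistake for poorly localised transporter.

Even twenty minutes of boiling, which can quench GFP, can leave rod YFP bright, and borohydride bleaching may not help. Reports are mixed, so first image unstained sections before and after retrieval at your usual exposure, against a treated non-transgenic sibling. Unless the rods drop to background, switch to a far-red secondary, with a no-primary control from the YFP line.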